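What is learned from one class of cases tends to make other classes seem more similar than they are. Heat C58/J mice at the chamber setting that gives C57BL/6J mice a controlled fever, and they overheat. The setting assumes the usual strain's heat balance, which hyperactivity may upset, though that is untested.

Protein cutting offers another example. Test-tube rules say that TEV protease tolerates methionine just after its cut. Inside cells, beside a folded domain that probably hinders access, that change can almost abolish cleavage. Each rule depends on a property that changed unnoticed.

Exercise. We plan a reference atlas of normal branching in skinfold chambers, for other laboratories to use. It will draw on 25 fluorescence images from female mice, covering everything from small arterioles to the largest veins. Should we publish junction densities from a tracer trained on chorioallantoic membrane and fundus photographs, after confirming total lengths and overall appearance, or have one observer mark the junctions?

Solution. The tracer is being moved beyond the cases that shaped it, so it may report what was typical of them. Its photographs match the usual strain and the test tube, while our largest veins match the unfamiliar mouse and the obstructed site. If they are parsed as many small vessels, the atlas will set normal branching too high, and healthy chambers counted elsewhere will seem deficient.

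The parallels only tell us to check. It is experience with this tool, still limited, that shows it can trace a thick vessel as an intricate network and count a junction several times over, perhaps because of unfamiliar width or texture. About ten times the manual count is possible while both proposed checks pass.

Use the observer, state whether capillaries are included, and budget five hours. If automated figures are to appear too, inspect the widest veins first against the hand marks, and withhold those figures if internal cross-links or duplicate markers are common.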